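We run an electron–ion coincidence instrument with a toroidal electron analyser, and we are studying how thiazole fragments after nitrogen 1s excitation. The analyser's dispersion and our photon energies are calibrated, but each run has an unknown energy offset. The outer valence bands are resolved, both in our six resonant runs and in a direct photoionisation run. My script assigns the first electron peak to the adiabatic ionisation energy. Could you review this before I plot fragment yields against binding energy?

Change the script to anchor on the band that best preserves its shape. Whatever analyser you use, the nuclei move while the molecule is core-excited, so the first visible peak may belong to a vibrationally excited ion. Your fragments would then seem to appear too low in binding energy, by perhaps a tenth of an eV or several tenths, depending on the run.

Calibrate the direct run on its origin. For the comparison, use electron spectra without ion mass selection, since selecting a fragment reshapes bands. Lay each isolated one-hole band over its direct equivalent at equal resolution, adjusting only height and offset. Keep the band that varies least across all six runs and always has a measurable peak.

Give that peak its binding energy from the direct run, BE_ref, and measure its resonant position, KE_ref. Add Δ = (hν − BE_ref) − KE_ref to every electron's kinetic energy in that run.

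Afterwards, check that only broadening and hot bands extend below the first adiabatic energy. Should no band prove stable, measure a calibrant gas with unchanged analyser settings.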